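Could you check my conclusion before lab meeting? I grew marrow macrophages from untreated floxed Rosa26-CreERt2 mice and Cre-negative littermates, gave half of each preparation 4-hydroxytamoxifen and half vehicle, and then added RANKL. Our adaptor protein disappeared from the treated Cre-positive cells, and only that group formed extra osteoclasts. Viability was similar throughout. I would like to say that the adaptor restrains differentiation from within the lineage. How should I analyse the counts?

Your reading is sound. Such cultures mislead when the gene is deleted throughout the living mouse, because precursors can retain the influence of mutant surroundings. Your donors were untreated and deletion happened in the dish, so the compared cells share the same past.

Go ahead with the usual analysis. Average replicate wells, calculate treated minus vehicle for each mouse, and compare those differences between Cre-positive and Cre-negative animals. Report that contrast with its confidence interval beside the blot. A clear increase supports an intrinsic restraint on differentiation under your culture conditions.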